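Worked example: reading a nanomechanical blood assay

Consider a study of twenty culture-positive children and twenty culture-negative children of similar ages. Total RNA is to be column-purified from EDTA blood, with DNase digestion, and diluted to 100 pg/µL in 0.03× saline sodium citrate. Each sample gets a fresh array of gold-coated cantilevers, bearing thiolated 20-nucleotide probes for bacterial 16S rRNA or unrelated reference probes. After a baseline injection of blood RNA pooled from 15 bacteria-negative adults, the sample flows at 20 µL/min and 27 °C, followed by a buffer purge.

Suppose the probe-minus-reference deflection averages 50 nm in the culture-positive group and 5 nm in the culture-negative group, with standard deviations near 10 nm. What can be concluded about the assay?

The obvious reading is that the probes detect bacterial 16S rRNA in the culture-positive samples. The groups differ by 45 nm, or about 4.5 standard deviations, and the standard error of that difference is only about 3 nm.

Could using an adult baseline mislead us, given that blood RNA composition changes with age? To explain the gap, age-related RNA would have to bend the bacterial probes' cantilevers more than the references, and do so mainly in one group. However, the groups are of similar ages and share the same baseline, so an offset between children and adults cancels in their comparison. Reference subtraction also removes general nonspecific bending. The negative children show how little background remains, averaging just 5 nm against that adult pool.

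The straightforward reading holds. The assay clearly distinguishes culture-positive from culture-negative children in this study, consistent with sequence-specific detection of bacterial RNA. If the distributions are roughly normal, a threshold near 28 nm would classify nearly all forty children correctly.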